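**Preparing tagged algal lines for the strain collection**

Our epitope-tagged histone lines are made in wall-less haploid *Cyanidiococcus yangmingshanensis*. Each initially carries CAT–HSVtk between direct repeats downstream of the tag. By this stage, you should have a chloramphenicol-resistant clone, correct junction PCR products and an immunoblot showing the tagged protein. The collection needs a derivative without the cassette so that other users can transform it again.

1. Take floxuridine (5-fluoro-2′-deoxyuridine, 5-FdU) from the reagent stocks. HSVtk converts it into a lethal inhibitor of thymidylate synthase. **Do not borrow ganciclovir from a *Galdieria* protocol.** Marked *Cyanidiococcus* keeps multiplying in that drug and can crowd out the occasional cell that has excised its cassette.
2. Resuspend cells in MA with 10 µg/mL 5-FdU. Omit chloramphenicol, which would suppress the desired derivatives.
3. Prepare treated and untreated flasks of both your line and wild type. Add twofold dose steps for a new strain or medium, since these conditions derive from just one background.
4. Look for extensive death in the treated tagged line on day 7, with wild type still alive. This contrast shows that killing depends on the marker. If all doses only delay growth, try a different HSVtk substrate.
5. Continue incubation to roughly day 21, because the scarce recombinants need time to repopulate the flask.
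6. Deposit only isolated clones that show excision by flanking and internal PCR and are chloramphenicol-sensitive. Mutations in HSVtk can also produce survivors.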